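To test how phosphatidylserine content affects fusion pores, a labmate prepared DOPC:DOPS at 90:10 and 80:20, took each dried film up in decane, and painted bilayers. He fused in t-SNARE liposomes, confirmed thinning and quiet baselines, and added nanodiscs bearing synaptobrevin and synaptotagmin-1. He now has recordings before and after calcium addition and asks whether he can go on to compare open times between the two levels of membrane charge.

He can go ahead. Painting becomes unreliable when a required lipid will not dissolve in decane, as happens with saturated DPPS. The membrane may then fail or contain less of that lipid than was weighed out, which justifies drying it onto the aperture from water and adding decane afterward. His mixtures contain only DOPC and DOPS. Both are unsaturated and dissolve in decane, and DOPS suits a question about charge. Conventional painting was appropriate, and nothing needs to be remade.

For the analysis, he should select single-pore recordings and apply the same filtering and event threshold throughout. He should calculate the mean open time before and after calcium for each membrane, take the ratio, and compare those ratios between 10% and 20% DOPS. Each independently formed bilayer counts as one replicate, because repeated openings of one pore are not independent samples of a composition. Voltage, free calcium, and protein amounts should match across groups. He can then report the difference with its uncertainty and describe the membranes as painted from decane.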